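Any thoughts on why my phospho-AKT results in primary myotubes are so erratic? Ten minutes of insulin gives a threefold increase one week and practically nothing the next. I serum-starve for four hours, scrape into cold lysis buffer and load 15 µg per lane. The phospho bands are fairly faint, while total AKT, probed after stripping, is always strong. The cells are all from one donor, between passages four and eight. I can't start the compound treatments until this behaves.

My best bet is variable differentiation, since primary myoblasts fuse and respond less well at later passages. Use passages four to five at a fixed differentiation day, and check whether the bad weeks were older cultures.

Faint bands also suggest phosphate loss or marginal detection. Add fresh phosphatase inhibitors, load 25 to 30 µg, and incubate with anti-phospho-Ser473 overnight in BSA. Use a fresh insulin aliquot at 100 nM, because dilute insulin sticks to plastic.

To separate these, rerun good and bad weeks' lysates on one gel. If the difference disappears, blame the blotting. If it persists, a weak stimulated lane points to cells, insulin or lysis, while a high basal lane calls for better serum washout. Keep aliquots of a good lysate as a standard for every blot.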